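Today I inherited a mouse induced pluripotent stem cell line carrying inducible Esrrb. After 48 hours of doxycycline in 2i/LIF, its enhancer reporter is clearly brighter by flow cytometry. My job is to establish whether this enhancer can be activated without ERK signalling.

Two days in 2i cannot settle that. In mouse embryonic stem cells, CHIR99021 lets phosphorylated ERK return from around 8 hours after feeding despite PD0325901, with or without induction. Nanog autorepression persists there, yet disappears under PD alone. I will therefore adapt these cells to serum/LIF plus 1 µM PD for two passages, then compare induced and uninduced wells. Findings vary between labs and my line may differ, so I will blot phosphorylated and total ERK in both media across all 48 hours. Only activation under continuous suppression shows independence.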